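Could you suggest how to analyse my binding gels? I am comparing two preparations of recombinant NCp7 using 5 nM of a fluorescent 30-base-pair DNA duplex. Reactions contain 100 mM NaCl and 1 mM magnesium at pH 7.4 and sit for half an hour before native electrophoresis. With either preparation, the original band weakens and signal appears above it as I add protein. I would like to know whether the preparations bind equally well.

Your probe is a short duplex, and that makes the reading straightforward. NCp7 can send bound DNA ahead of free DNA when it collapses a long, dilute single-stranded circle in the presence of magnesium. Thirty base pairs behave as a stiff little rod with no loose coil to shrink, so you can count the retarded signal as bound DNA in the normal way.

1. Measure both protein stocks by the same method, because a concentration error will look like a difference in binding.
2. Make matching twofold dilution series, spanning no visible shift to nearly complete loss of free probe. Include a tube without protein.
3. Incubate and run both series together, keeping the buffer and probe concentration constant.
4. Subtract background and calculate the fraction bound as the signal above the free band divided by the total lane signal.
5. Plot that fraction against protein concentration and find each midpoint.

Repeat with independent dilutions, then judge any difference between the midpoints against the variation between repeats. Report them as apparent half-saturation concentrations, since a duplex may hold several proteins.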